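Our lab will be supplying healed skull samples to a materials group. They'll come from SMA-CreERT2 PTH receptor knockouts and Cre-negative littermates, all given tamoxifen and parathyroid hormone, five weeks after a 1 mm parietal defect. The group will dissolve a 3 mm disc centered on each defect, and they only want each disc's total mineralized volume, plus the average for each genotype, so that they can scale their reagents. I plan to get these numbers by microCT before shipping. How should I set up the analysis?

Make the measured region match the disc they will dissolve, through its full thickness and including both old and new bone. That choice matters most, since all of that mineral will go into their tubes.

A pooled volume can mislead when it is used to decide that a gene has no role in the targeted cells and the driver misses a major bone-forming surface. That sort of claim calls for tracing the surfaces separately. Your collaborators only need the amount of mineralized tissue in each sample, so ordinary microCT is the right measurement.

1. Punch each disc with the defect at its center, and handle all samples alike. Agree on the storage liquid with the receiving group, and keep the discs away from acids and chelators that would remove mineral.
2. Mount the discs so that they cannot move or dry out. Scan them with the same voxel size, voltage, filter and exposure, following the scanner's routine calibration.
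3. Reconstruct every scan with identical settings.
4. Draw a volume of interest that encloses the entire disc, including any bone projecting from either face, and excludes the holder.
5. Apply one mineral threshold to all samples. Multiply the number of voxels above that threshold by the volume of one voxel to obtain mineralized volume in cubic millimeters.
6. List the result beside each tube's identifier and genotype. Give absolute volume, since a bone volume fraction would depend on how much empty space you enclosed.
7. Calculate the mean, standard deviation and range for each genotype. The means will help them order reagents, and the individual values will let them adjust each tube.

Label the measurement "total mineralized volume per 3 mm disc," record the scan settings and threshold beneath the table, and send it with the samples.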